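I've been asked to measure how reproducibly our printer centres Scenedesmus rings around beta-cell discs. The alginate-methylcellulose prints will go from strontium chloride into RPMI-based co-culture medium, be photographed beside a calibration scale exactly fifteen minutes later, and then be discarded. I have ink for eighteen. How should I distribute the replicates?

Swelling could distort comparisons, but every print is photographed at the same age in the same liquid.

I do see cells passing directly from a setting bath into a partner's medium, a sequence that can cause delayed losses. Scenedesmus treated this way can die over several days, for unknown reasons, unless soaked for five minutes in algal medium. To mislead me, however, that would have to affect something I measure. These algae may well be harmed, but the printer has already fixed the ring's position, and nothing is kept past the photograph.

I'll make six prints on each of three days, remounting the cartridges each day, and report centre offsets within and between sessions. They can go straight from the strontium into co-culture medium as planned.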